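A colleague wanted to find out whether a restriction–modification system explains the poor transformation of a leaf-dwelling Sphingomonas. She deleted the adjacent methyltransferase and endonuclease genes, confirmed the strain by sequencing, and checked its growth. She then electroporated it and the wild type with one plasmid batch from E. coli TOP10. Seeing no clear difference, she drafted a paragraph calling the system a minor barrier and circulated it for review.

The draft assumes that all other barriers are equal in the two strains. However, methyltransferase loss can derepress a methylation-dependent nuclease that attacks DNA marked by E. coli Dcm or by the wild type. She may have traded one strong barrier for another. Her checks would miss this, since it needs no extra mutation and the mutant's chromosome lacks the targeted mark. Its prevalence is unknown, so she should test for it as follows.

1. Make an endonuclease-only mutant that retains methylation. This is the most important addition.
2. Isolate the same plasmid from TOP10, the wild type and the double deletion, and introduce each preparation into all three recipients. Plasmid from methylation-deficient E. coli is a helpful extra.
3. With unprotected plasmid, calculate fold restriction as transformants per microgram in the endonuclease-only mutant over those in the wild type. Derive intervals from log efficiencies. Wild-type-derived plasmid should bring the ratio near one.
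4. Compare sources within the double deletion. A marked advantage for its own plasmid over the wild type's suggests methylation-dependent restriction. Pass that plasmid back through E. coli. If the advantage disappears, it reflected modification rather than plasmid mutation.
5. Grow competent double-deletion cells expressing the methyltransferase alone, with empty-vector cells in parallel. Repression of another barrier predicts improvement with methylated plasmid and none with the deletion's own.
6. If those tests are positive, compare transcriptomes under the same growth conditions and search the whole genome for upregulated nucleases. Removing the candidate from the double deletion should erase the source effect. Test direct repression using promoter reporters with and without an intact methylation site.

Her conclusion stands only if the unprotected-plasmid ratio in step 3 falls tightly around one. Should both mutants behave alike with every source, her first design was sufficient. For now, the paragraph should say that no change in net transformation was detected and that the system's contribution remains unresolved.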